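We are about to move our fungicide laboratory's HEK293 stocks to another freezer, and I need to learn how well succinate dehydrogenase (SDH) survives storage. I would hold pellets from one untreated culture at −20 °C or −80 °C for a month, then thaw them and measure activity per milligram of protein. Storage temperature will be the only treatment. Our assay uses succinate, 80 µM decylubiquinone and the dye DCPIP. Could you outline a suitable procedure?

In freeze-thawed HEK293 cells, the fraction of SDH activity that bixafen suppresses depends on whether decylubiquinone has been added. This matters when the result is an inhibitor's potency, because the number then partly describes the assay mixture. Your pellets are untreated, and you are asking how much activity remains after storage. There is no potency to distort, and decylubiquinone is the right electron acceptor for the job.

1. Divide the culture into equal pellets, with several for each temperature. Freeze and thaw a few on the first day to provide a baseline.
2. After the month, thaw the stored pellets identically and measure their protein content.
3. Follow DCPIP bleaching at 600 nm, holding assay temperature and reagent concentrations constant. Use an amount of sample that gives a linear initial slope.
4. Subtract the background rate from a separate blank containing malonate, which blocks SDH.
5. Divide by protein mass and express each result as a percentage of the baseline.

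Use your existing mixture, decylubiquinone included, and choose the storage temperature that preserves more activity.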